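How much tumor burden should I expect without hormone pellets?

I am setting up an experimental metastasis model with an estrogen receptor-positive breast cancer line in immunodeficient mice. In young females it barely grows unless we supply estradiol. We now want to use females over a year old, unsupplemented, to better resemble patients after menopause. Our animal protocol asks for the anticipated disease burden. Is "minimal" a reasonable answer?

Best answer: Plan for substantial systemic disease. The estradiol requirement you measured describes that line in young hosts. Aged mice can support ER+ metastases in both body and brain without supplementation, even with their ovaries removed, and most or all may be affected.

Image head and body separately for several months, set humane endpoints for overall burden, and confirm involved organs at necropsy. The evidence comes from few lines, chiefly FGFR1-amplified ones, so run a small pilot at your intended age and use its rates in the protocol.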